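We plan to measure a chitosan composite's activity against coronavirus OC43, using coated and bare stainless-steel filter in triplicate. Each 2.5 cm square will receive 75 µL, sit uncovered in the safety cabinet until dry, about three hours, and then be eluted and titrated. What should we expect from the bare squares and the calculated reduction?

A metal reference raises the possibility that the control removes virus too, which would shrink the apparent benefit. For that to happen, though, the metal must be active during the chosen exposure. Steel filter can be in a day of wet contact, costing OC43 roughly 4.5 extra log and making effective coatings appear idle.

Your samples dry within about three hours, and under those conditions the filter behaves much like inert plastic. Expect the bare squares to show ordinary drying losses and provide a fair baseline. Run the test as planned, subtract the coated mean log titre from the bare mean, and report the difference as the coating's reduction during drying.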